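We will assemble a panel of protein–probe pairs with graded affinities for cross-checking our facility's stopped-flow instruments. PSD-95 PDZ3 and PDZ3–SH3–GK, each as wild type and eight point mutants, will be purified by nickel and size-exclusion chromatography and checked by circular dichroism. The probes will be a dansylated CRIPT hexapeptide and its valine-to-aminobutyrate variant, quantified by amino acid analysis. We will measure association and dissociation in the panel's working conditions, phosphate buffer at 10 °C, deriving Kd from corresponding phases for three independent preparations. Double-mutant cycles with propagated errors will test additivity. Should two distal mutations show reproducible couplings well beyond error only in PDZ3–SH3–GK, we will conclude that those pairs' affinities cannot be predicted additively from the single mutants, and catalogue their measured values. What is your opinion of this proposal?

For a stopped-flow panel, the main practical issue is whether the reactions fit the instruments' time window. As a rough estimate, PDZ domains bind short peptides at 5 to 10 per micromolar per second in the cold and release them at a few to tens per second. Working at 2 to 20 µM would give observed rates of tens to a few hundred per second, which a dead time of 1 to 2 milliseconds can accommodate. The weakest mutant with the aminobutyrate probe could approach the limit, but even at 500 per second, roughly a third to a half or more of the amplitude remains.

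At the tight end, dissociation rates extrapolated from association plots would be poorly defined. You are measuring dissociation as well, so that concern falls away. The longer construct may show an additional kinetic phase, and combining unrelated phases could manufacture a coupling, but you derive Kd from corresponding ones.

Concentration errors are also unlikely to mislead you. Amino acid analysis avoids relying on dansyl absorbance, and a consistent error in one stock largely cancels around a cycle. A residual 20% error in Kd corresponds to only about 0.1 kcal/mol, compared with about 0.4 kcal/mol for a twofold departure from additivity. Size exclusion, circular dichroism and independent preparations make aggregation or unfolding an unlikely source of reproducible coupling.

The remaining question is how far the interpretation reaches. The dansyl group, phosphate buffer and low temperature could all influence the couplings, which would matter if you were claiming a physiological allosteric pathway. You claim only that particular pairs are not additive under the conditions in which they will be used. That follows whatever the structural cause, and cataloguing the measured values is the appropriate response.

I think the risk of a misleading result is low, and I am fairly confident that the conclusion would hold as you have worded it. I would go ahead as planned.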